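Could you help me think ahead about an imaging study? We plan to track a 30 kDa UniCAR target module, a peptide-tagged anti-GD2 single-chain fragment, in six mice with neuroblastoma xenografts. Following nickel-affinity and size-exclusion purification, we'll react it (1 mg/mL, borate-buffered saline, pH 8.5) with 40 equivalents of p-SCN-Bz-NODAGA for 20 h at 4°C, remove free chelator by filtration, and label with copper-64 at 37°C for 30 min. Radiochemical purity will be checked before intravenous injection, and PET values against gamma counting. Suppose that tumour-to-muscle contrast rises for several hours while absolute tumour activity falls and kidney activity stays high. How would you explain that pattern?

Contrast is a ratio, so it rises whenever muscle loses activity faster than tumour does. A 30 kDa fragment is small enough for substantial glomerular filtration, and its blood concentration should fall quickly, drawing unbound material out of muscle. Tumour delivery then dwindles while monovalently bound fragment gradually dissociates. For illustration, if tumour activity halves while muscle falls fivefold, contrast improves 2.5-fold. Physical decay affects both tissues equally and cannot change that ratio, although copper-64's 12.7 h half-life removes about 20% in four hours, so absolute values should be decay-corrected.

One concern is that 40 equivalents of chelator could modify lysines needed for binding. Isothiocyanate coupling at 4°C and this protein concentration is inefficient, however, and typically attaches only a few chelators. Some affinity loss is possible, but wholesale inactivation is unlikely. A binding assay on the conjugate would measure it, while a blocked or GD2-negative tumour would establish how much retention is specific, since leaky tumour vessels can also provide some contrast.

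Another concern is release of copper, including any loosely held by the histidine tag. NODAGA binds copper much more strongly and is suitably stable over these hours. Substantial release would also tend to produce prominent liver activity, so it is a poor explanation for a kidney-dominated picture.

The likeliest explanation is therefore the ordinary behaviour of a small, radiometal-labelled antibody fragment. It reaches the tumour early and washes out more slowly than it clears from blood and muscle, consistent with GD2 binding. Meanwhile, filtered protein is reabsorbed and degraded in the proximal tubules, where charged copper-chelate metabolites remain trapped in lysosomes. The high kidney signal thus mainly represents retained label rather than intact module or renal GD2. The best imaging time will probably be a few hours after injection, when background has cleared and adequate tumour counts remain.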